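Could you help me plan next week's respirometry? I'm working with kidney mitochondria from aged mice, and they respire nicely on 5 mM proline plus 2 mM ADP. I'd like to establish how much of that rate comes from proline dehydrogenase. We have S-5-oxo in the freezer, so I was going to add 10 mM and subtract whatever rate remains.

Your mitochondria come from kidney, where 10 mM S-5-oxo barely touches proline respiration, although it inhibits in mouse liver. Your subtraction could give zero even with the enzyme driving the flux.

Order tetrahydro-2-furoic acid (THFA), which inhibits in either organ. Try 2, 5 and 10 mM, always at 5 mM proline because the two compete. A stepwise fall implicates proline dehydrogenase, though any remainder may reflect incomplete inhibition. Evidence for the organ difference is thin, so if you also try S-5-oxo, include liver as a positive control.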